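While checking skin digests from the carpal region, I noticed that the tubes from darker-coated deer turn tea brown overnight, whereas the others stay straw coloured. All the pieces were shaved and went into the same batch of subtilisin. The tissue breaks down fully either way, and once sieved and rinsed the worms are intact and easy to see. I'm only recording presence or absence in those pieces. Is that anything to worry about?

No, that's nothing to worry about. The brown is most likely melanin, released as the enzyme breaks down the skin and hair follicles. Shaving leaves the pigmented roots behind, so darker deer would be expected to give darker digests.

Since the tissue digests fully and the rinsed worms are intact and easy to see, the colour won't affect your presence or absence scores. Carry on as you are.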